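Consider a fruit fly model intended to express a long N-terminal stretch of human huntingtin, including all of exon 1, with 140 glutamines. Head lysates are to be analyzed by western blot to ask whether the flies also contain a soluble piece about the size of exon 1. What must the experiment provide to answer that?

A band requires protein that stays soluble, remains on the membrane and binds antibody. Failure at any stage looks like absence. In truncated 140Q mouse brain, aging depletes the soluble striatal fragment, PVDF can lose it, and 1C2 can miss it where mEM48 succeeds.

Those outcomes differ among labs and may not carry over to flies, so a credible band must match an exon 1 control of equal repeat length and be lacking in nontransgenic heads. Taking the three requirements in order, begin with young flies, nitrocellulose and, above all, mEM48.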